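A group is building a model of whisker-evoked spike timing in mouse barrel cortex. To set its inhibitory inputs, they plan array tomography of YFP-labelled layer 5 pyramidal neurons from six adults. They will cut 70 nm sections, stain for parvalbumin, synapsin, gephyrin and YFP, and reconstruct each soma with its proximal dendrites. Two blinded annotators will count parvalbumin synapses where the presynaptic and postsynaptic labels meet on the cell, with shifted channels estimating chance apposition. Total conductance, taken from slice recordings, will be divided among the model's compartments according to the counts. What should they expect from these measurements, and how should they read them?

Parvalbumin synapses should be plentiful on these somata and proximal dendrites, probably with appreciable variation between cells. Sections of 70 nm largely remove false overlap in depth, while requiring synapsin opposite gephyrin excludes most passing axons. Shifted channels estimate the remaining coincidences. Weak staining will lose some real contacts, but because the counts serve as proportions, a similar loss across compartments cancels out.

A similar loss is only an assumption, however, and any counting rule invites the question of which real objects it excludes and where they lie. This rule excludes synapses with little or no gephyrin, which neither blinding nor channel shifting can recover. Where those synapses lie could not have been predicted, and has emerged from experimental data that are still sparse. They tend to have small boutons and are commoner on somata than on dendrites. The planned counts therefore risk understating the soma's share and moving modelled inhibition onto the dendrites, consistently in all six animals.

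The group should score contacts by parvalbumin and synapsin opposite GABA-A receptor α1 on the YFP cell, noting gephyrin only afterwards. Receptor staining is not guaranteed to be complete either, so a small sample checked by electron microscopy should supply a detection rate for each compartment. After subtracting chance appositions and dividing by those rates, they can distribute the conductance, with equal strength per synapse stated as a modelling assumption.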